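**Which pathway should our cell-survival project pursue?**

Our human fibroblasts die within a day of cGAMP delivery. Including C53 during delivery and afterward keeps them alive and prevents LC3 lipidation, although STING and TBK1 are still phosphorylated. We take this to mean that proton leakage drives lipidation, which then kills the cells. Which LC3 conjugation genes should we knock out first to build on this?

**Best answer**

Test that premise before ordering guides. C53 supplied with cGAMP can leave STING stuck in puncta short of the Golgi, still activating TBK1. Your rescue could therefore reflect the loss of anything that requires trafficking. Experience varies between labs, so look for those puncta in your fibroblasts.

Stain STING and GM130 every half hour from 0 to 120 minutes after cGAMP alone. Find when the Golgi's share of total STING intensity peaks without LC3 puncta, probably at 30–60 minutes. Add C53 at that point and leave it on. Confirm Golgi arrival and departure by confocal microscopy, blot LC3 at two hours, and score survival at 24 hours. Keep cGAMP-only, C53-only and co-treated controls.

Protection with normal trafficking supports a channel role, subject to other possible drug effects. It does not establish that lipidation kills. Also try C53 at two hours, when lipidation is saturated but deacidification can still be suppressed. If those cells survive, that early lipidation is insufficient for death, and I would investigate sustained deacidification before committing to conjugation knockouts.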